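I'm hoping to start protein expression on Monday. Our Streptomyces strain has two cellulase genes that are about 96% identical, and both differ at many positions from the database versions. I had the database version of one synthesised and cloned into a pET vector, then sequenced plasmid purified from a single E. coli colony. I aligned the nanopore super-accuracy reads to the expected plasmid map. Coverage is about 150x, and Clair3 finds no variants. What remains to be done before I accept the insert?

You need only the usual plasmid checks. Two similar genes cause trouble when their reads can be confused during alignment, particularly in long repeats with many variants. Reads from the wrong copy then weaken the signal of a true SNP, which may never be called. Your tube holds a plasmid with one synthesised gene, and your reference is that plasmid's map. The other cellulase gene is in neither, so its similarity has no bearing on this result.

1. Make sure the map you used matches the synthesis order, including any tag, linker and stop codon. A perfect match is useful only if the map describes the construct you intended.
2. Verify that Clair3 finished normally, processed the plasmid contig and used the model for your basecaller. Its `--include_all_ctgs` option allows it to process contigs without human chromosome names.
3. Look along the coverage plot from the promoter to the terminator, including both cloning junctions. If the map's arbitrary starting point falls within that stretch, move it into the backbone and realign so that the cassette is easy to inspect.
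4. Check that full-length reads are about the expected plasmid size and that the alignments show no shared large gap or insertion. This covers rearrangements that a small-variant caller is not designed to report.
5. Translate the mapped insert to confirm that it is in frame with the tag. Then save the reads with the map and make a glycerol stock from the same clone.

If all of that is in order, the empty variant file means what it appears to mean. Record the insert as sequence-verified, transform your expression strain with this preparation, and go ahead on Monday.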